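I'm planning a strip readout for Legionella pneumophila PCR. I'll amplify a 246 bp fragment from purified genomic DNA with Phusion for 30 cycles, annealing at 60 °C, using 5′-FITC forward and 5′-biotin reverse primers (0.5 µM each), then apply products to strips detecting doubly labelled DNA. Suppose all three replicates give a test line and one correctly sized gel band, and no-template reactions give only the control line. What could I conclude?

My first thought is that the strip reports anything carrying both FITC and biotin, whatever its length or sequence, so a dimer of the two primers could give a test line. The no-template reactions contain the same primers at the same concentration and undergo the same cycling, and dimers usually form at least as readily without competing template. Their blank test lines therefore make dimers an unlikely explanation.

I then ask what that comparison fails to cancel. The samples contain genomic DNA and the blanks do not, so mispriming on that DNA could make doubly labelled products only in the samples. To change my reading, though, those products would have to account for the line while the intended amplicon was absent. With purified Legionella DNA and a single band at the predicted 246 bp, that would need a wrong product of coincidentally the right size. Traces below the gel's detection limit could add a little signal, but they would not alter the conclusion.

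I also wonder whether the labels could disturb annealing or extension. They sit at the 5′ ends, away from where the polymerase extends, and generally have only a small effect on melting temperature. Phusion's proofreading acts at the 3′ end, so it would not remove them. Any interference large enough to matter would have shown as a missing or incorrect band.

I would conclude that the labelled primers reproducibly amplify a product of the expected size from this L. pneumophila DNA, and that the strips detect the doubly labelled product with no visible background from the primers or reagents under these conditions. That is a sound proof of principle for the readout. It does not yet give a detection limit, specificity against other organisms or performance in water or clinical samples, which would need a dilution series, non-target DNA and spiked specimens respectively.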